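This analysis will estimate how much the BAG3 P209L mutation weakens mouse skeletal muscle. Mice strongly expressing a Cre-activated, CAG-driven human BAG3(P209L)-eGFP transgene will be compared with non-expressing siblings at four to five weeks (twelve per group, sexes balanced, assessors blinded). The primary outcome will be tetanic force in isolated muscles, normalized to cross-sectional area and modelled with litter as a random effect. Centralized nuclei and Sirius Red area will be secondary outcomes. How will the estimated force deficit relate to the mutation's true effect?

Your transgenic mice differ from their siblings by extra human BAG3 and an eGFP tag as well as by P209L, so the first question is whether those additions weaken muscle themselves. Normal BAG3 is a soluble co-chaperone already abundant in muscle, and eGFP is generally well tolerated there. P209L, by contrast, makes BAG3 aggregate and trap its chaperone partners, undermining Z-disc maintenance. Expression and tagging could matter for a marginal deficit, but are unlikely to explain a large one by five weeks. An expression-matched wild-type BAG3-eGFP line would measure their share.

Next, consider where the protein is made. If your Cre also activates it in the heart, cardiomyopathy could stunt growth and shrink muscles secondarily. Testing isolated muscle removes immediate circulatory and neural limits, and dividing by area removes most of the size effect, so this should contribute much less than direct myofibrillar damage.

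That division also leaves something out, because strength lost through having less muscle disappears from the final number. Aggregates and collagen remain in the area and lower specific force, but they are part of the disease. Report absolute force and muscle mass alongside it.

I would expect your estimate to be a reasonable measure of the mutant protein's effect on force per area in this model, with most of the deficit attributable to P209L and little to the tag or extra BAG3 alone. Describe it as the effect at this expression level and age, since a single endogenous mutant allele would probably act more mildly and slowly.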